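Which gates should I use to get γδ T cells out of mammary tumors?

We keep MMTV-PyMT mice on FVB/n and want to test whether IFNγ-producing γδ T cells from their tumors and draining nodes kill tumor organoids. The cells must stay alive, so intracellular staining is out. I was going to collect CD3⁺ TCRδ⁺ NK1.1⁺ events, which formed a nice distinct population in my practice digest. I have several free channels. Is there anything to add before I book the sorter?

Best answer: Add CD27 and collect the CD27⁺ γδ T cells whether or not they carry NK1.1.

NK1.1 earned its reputation in C57BL/6 mice, where it is higher on CD27⁺ cells inclined to make IFNγ. In FVB/n lung and lymph nodes, the relationship runs the other way, with more NK1.1 on CD27⁻ cells inclined to make IL-17, notably lung Vγ6⁺ cells. Your distinct population shows that the antibody binds, but it could be largely the opposite subset from the one you want.

The evidence for this is modest and does not establish what happens in tumors, so start with a pilot.

1. Stain tumors and nodes separately for viability, CD45, CD3, TCRδ, CD27, NK1.1 and PD-1.
2. Gate live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, and draw the CD27 cutoff from a fluorescence-minus-one tube.
3. Plot NK1.1 against CD27 in each tissue, ideally with C57BL/6J nodes alongside.
4. Sort all CD27⁺ cells, and keep CD27⁻ cells as your IL-17-biased comparator. Use the yield to decide how many donors to pool.
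5. Look for CD3-bright, PD-1-high cells in the CD27⁺ product. More than a few suggests Vγ6⁺ contamination.
6. Give spare aliquots of both fractions three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A. Only these aliquots get fixed. CD27 enriches imperfectly, and some CD27⁻ cells express Ifng too.

I would not hedge by demanding both CD27 and NK1.1. That costs scarce cells, may concentrate Vγ6⁺ contaminants, and has no proven advantage in your strain. NKG2D will not help either, as it is higher on CD27⁻ cells in both backgrounds.

If you need further enrichment, try Ly6C, since Ifng and Tbx21 transcripts concentrate in the Ly6c2-expressing part of the CD27⁺ population. Compare cytokines in the kept and discarded cells, and adopt the gate only if the improvement is worth the loss.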